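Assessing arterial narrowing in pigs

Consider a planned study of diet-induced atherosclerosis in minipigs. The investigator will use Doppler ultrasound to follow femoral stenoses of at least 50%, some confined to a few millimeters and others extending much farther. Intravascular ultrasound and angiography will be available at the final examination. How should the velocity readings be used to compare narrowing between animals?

Record total lesion length beside each velocity, and retain whatever velocity criteria are validated for the model. In human de novo carotid stenoses, longer lesions can read slightly faster, which may exaggerate their tightness. The cause is unknown and laboratories' results differ, so in pig femoral arteries this is only a risk. Check it by regressing log peak velocity on log measured lumen area and log length. Unless the length coefficient is clearly positive and grading improves in held-out animals, apply no correction, and resolve close comparisons with the directly measured lumens.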